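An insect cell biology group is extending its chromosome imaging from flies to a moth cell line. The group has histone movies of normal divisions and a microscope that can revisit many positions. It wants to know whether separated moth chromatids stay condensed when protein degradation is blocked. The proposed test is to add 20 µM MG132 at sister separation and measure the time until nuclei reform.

A hasty analysis would take normal exit to mean that decondensation needs no further proteolysis, when the drug might simply not have acted yet.

Consider how each outcome arises. Let addition occur at A and anaphase onset at T, and let inhibition take a lag D to develop. Define the lead time as L = T − A. Relative to onset, inhibition arrives at D − L.

Let s be the time, also relative to onset, when enough securin has gone for separation, and c the time when too little cyclin B remains to sustain mitosis. Arrest requires s < D − L < c, which rearranges to:

D − c < L < D − s.

The useful lead time therefore shifts with the lag. Dosing too late allows exit, while dosing too early prevents anaphase. Human U2OS and RPE1 cells need a lead of 0–2 minutes, whereas Drosophila S2 cells need about 30–60. The S2 estimate rests on few cells at one dose, and the moth window must be found directly.

1. Mark many metaphase cells in drug-free medium, without preferring those close to separation, and take a baseline round.
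2. Add MG132 to 20 µM, record A, and leave the drug in.
3. Image all positions about every five minutes for at least an hour, continuing long enough to establish each fate.
4. Plot outcome against L, scoring whole movies because arrested chromatids can regroup.
5. Locate the window between normal exits and the point when cells stop entering anaphase. If it is near zero, dose future cells individually at onset. Otherwise, dose cohorts and keep cells within it.

Confirm that selected cells retain separated, condensed chromatids without nuclear reformation long after controls exit. Adding 10 µM RO-3306 after 30–60 minutes of arrest should release them almost immediately. Because Cdk1 stays active in this state, interpret it alongside untreated anaphases.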